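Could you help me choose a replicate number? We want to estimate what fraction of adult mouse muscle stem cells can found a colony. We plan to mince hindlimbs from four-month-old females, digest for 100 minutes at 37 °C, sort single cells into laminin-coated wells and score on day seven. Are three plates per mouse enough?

Before counting plates, consider that your cells spend a long time alive while being pulled from their tissue. Cells react to such treatment, and later assays inherit the reaction. One engineered human line, for instance, blisters when pipetted, which hinders electrical recording before it begins.

Your equivalent is the digest. Wells left empty by injured cells would be scored as natural failures, and extra plates would only make that underestimate more precise.

Digestion activates the kinases p38 and JNK, reducing survival and, even without culture, engraftment. Use 10 µM SB202190 plus 2.5 µM SP600125 from mincing through collection, with one-tenth strength at harvest and in washes. Digest for 20 minutes, move released cells to ice, and give the fragments 20 more in fresh solution. Then set your replicate number from the variation between mice prepared that way.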